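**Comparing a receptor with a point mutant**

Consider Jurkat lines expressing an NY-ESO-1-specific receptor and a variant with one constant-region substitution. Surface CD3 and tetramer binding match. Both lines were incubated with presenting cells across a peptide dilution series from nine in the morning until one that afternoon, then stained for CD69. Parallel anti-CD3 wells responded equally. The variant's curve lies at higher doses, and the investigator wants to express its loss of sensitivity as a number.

Read the difference directly from the existing curves. Choose a CD69 level on the rising part of both, find the peptide dose that produces it in each line, and divide the variant's dose by the original receptor's dose. Such comparisons can mislead after overnight culture, when CD69 nears its plateau and a weaker receptor has had time to draw level. These cultures, including the controls, ran for only four hours, and the curves are separated. No repeat with a shorter incubation is needed. Report the ratio together with the incubation time.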